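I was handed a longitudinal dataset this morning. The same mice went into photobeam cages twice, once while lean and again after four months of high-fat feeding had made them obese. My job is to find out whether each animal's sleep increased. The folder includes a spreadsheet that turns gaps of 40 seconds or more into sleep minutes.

Pairing won't protect me, because the scoring error may change as each mouse fattens. Obesity adds roughly an hour or two of daily sleep, and this conversion can wipe that out. Trying 20, 30 or 50 seconds could just repeat the miss. Nor can I infer sleep from falling counts, since diet can move the two independently.

I'll compare each animal's counts across visits, by phase and two-hour block, label them locomotor activity, and write that sleep remains undetermined. For sleep itself, I'll request EEG/EMG at both stages in a new cohort.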